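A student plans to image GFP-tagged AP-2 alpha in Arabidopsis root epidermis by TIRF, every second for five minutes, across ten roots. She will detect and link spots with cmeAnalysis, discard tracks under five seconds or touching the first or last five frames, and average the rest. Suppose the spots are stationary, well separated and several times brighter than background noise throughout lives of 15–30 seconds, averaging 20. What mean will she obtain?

Let's ask what cmeAnalysis expects. It was developed for cultured mammalian cells lying against glass, and it relies on diffraction-limited spots that stand above local noise and move little between frames. In a root, the wall holds the membrane away from the coverslip, which can weaken the signal, while streaming structures can confuse linking. Either could break tracks and shorten lifetimes. Here, though, we are told that the spots are stationary, well separated and bright throughout their lives. The properties that the software needs are present, so we expect it to follow each spot from start to finish.

Next we check the filters. The five-second cutoff removes no real events, because the shortest lasts 15 seconds. Excluding the movie's ends slightly favours short tracks: in a window of about 290 seconds, we retain roughly 95% of 15-second events and 90% of 30-second events. Across such a narrow distribution, that lowers the mean by only about a tenth of a second. Frame counting adds at most about a second of uncertainty.

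She should obtain a mean of about 20 seconds, essentially the true value.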